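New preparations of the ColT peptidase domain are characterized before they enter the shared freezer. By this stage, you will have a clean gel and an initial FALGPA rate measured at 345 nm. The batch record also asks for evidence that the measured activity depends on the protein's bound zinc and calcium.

1. Chelate an aliquot overnight at 4 °C in 10 mM EDTA, and keep a parallel mock. Do not substitute 1,10-phenanthroline. Although it targets zinc more selectively, the activity it removes, around half, stays lost even with both metals supplied.
2. Exchange into 250 mM Tricine, 400 mM NaCl, pH 8.2, to clear the chelator.
3. Give portions of each sample, at 0.1 mg/ml, buffer alone, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C. Rescue requires the pair, so testing only zinc would miss it.
4. Measure replicate rates at 25 °C with about 10 µg/ml enzyme in matching buffers. Set the doubly supplemented mock to 100%, because purification itself may remove metal.
5. Accept leftover activity in stripped enzyme as normal, and look for about a fourfold increase with both metals. For a lower floor, assay stripped enzyme in 1 mM EDTA.
6. Confirm the pattern in an independent run before using it to judge batches, because experience varies between laboratories.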